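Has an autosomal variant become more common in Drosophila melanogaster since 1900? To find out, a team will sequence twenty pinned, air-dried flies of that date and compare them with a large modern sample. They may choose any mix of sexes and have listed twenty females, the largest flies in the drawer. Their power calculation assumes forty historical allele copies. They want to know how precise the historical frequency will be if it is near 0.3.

Historical allele counts come from genomes of uneven quality. A good genome supplies two alleles per site. One that remains under 10× depth or 80% breadth after topping up supplies just one, called as the commonest base.

1. Is forty copies a realistic expectation?

Probably not. Size suggests abundant DNA, but in such tiny dried insects its survival appears to matter more. Females may spoil for longer before they dry, so allow for a third to half being weak. If those stay weak, copies = flies × (2 − weak fraction), or about 30 to 33 before gaps in coverage.

2. What precision follows, and how could it improve?

The standard error is √[p(1 − p)/copies]. Thirty copies give about 0.084, compared with the assumed 0.072. The team should choose males, which can yield good genomes despite weighing only 1 mg. Allowing for a tenth being weak gives 38 copies and about 0.074.

3. How firm is that forecast?

It is tentative, because laboratories have had inconsistent results. Skim-sequence a few flies of each sex, compare insert length, mapping and duplication, and update the power calculation.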